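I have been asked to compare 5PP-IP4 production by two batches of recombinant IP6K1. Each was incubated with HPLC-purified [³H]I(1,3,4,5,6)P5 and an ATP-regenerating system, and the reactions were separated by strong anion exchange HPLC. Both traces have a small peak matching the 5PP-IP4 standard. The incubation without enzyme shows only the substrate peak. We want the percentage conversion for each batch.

Can I count the whole peak as product? With labeled cell extracts I would hesitate, because an unidentified species appears to elute there and persists after all IP6 kinases are removed. My tubes, however, started with one purified labeled compound, and the blank is empty at that position. There is no cellular material to contribute such a remnant, so no knockout correction is needed. I will integrate the full peak, subtract ordinary counting background, divide by total recovered counts, and multiply by 100 for each batch.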